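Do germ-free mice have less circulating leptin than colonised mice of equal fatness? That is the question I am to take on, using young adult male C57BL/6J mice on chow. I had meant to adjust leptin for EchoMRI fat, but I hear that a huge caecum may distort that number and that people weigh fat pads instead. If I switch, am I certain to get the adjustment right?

No. Pads are only part of body fat, and dissection isn't proven more accurate. Still, it excludes caecal contents, the likely reason germ-free fat readings drop erratically, sometimes by half, after death and caecum removal. Death and dissection may also play a part, but I can't define equal fatness from such readings alone.

I'll remove the caeca, then have a blinded colleague weigh interscapular brown, inguinal white and visceral white fat to set boundaries. I'll model leptin on group and summed pad mass, and word my conclusion as applying at equal depot weight.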